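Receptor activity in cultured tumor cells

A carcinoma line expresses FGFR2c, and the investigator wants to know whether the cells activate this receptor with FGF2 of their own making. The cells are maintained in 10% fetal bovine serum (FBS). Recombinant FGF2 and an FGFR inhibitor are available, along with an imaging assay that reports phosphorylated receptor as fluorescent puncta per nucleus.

Most people would first starve the cells overnight to lower background. However, FGF2 production can depend on serum, so starvation may interrupt the autocrine loop being sought. Added FGF2 still activates the receptor, making the false negative look well controlled.

Make full serum the main condition. At 60–70% confluence, wash the cells and give them fresh 10% FBS for 16 hours, with a parallel arm in 0.5%. In each arm, apply vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both agents for the final 30 minutes, with 5 µg/mL heparan sulfate throughout. Measure phosphorylation, and stain unstimulated wells from both arms for FGF2.

Cellular FGF2 with high, inhibitor-sensitive basal signal suggests a loop. If both fade on starvation while added ligand still works, suspect that starvation interrupted it. Because serum can also supply activators, confirm the ligand by neutralization and its source by knockdown.

Evidence for this masking is narrow, and laboratories differ: some FGF loops in other cell types persist without serum. Check your own line, and trust a starved negative only when ligand expression is preserved.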